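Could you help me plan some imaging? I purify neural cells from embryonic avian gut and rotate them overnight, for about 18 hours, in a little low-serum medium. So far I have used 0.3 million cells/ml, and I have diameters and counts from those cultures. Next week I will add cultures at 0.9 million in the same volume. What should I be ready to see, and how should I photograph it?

Your aggregates form as a nearly fixed pool of cells divides itself among clusters, whose growth is eventually restricted by a poorly adhesive crest cell shell. That restriction does not guarantee one size. Above roughly 0.5 million cells/ml, expect smaller aggregates, so simply tripling your old count will probably fall short.

With equal packing and incorporation, multiply that count by 3 × mean(old diameter³)/mean(new diameter³). A hypothetical 20% drop in diameter means about six times as many.

Pilot both densities at the same speed, duration and cell composition. Choose magnification on the dense culture, trying 20× phase contrast first, and take enough fields to capture at least 50 aggregates in the sparse one. Tile whole samples for totals. Decide beforehand what qualifies as an aggregate, and record small or loose clusters separately so that exclusions cannot conceal shrinkage.

Support for this trend is limited to one laboratory, so confirm it in separate preparations. If size falls and counts merely triple, check for dead or free cells.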